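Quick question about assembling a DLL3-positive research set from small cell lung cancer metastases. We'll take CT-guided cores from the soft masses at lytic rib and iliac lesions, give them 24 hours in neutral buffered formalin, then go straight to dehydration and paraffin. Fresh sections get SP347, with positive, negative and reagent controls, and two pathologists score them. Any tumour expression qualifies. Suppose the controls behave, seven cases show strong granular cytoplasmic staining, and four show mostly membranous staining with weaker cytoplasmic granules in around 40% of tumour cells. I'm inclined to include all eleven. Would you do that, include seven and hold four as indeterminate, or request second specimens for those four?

With rib and iliac lesions, the step most likely to damage an antigen would be acid decalcification. These cores come from the soft masses and go straight from formalin to dehydration, so they never meet acid or a chelator. An occasional bone fragment might tear a section, but it would not create a membranous pattern in intact tumour cells.

Twenty-four hours in neutral buffered formalin is ordinary fixation for a thin core, with little reason to expect an unfixed centre or excessive masking. Buffering limits formalin pigment, and routine paraffin processing is what SP347 is intended for. Cutting fresh sections avoids the antigen loss that comes with slide storage. These steps would in any case mainly threaten to weaken staining, and all eleven cases have stained. Needle sampling can crush small cell carcinoma, and marrow can contribute pigment or endogenous peroxidase activity. However, the reagent controls behave, and two pathologists are assigning the signal to tumour cells, so nothing described suggests that debris or background is being scored.

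That leaves whether the pattern in the four is credible. DLL3 is a transmembrane protein, much of which resides in the Golgi and other intracellular compartments, with some reaching the cell surface. Granular cytoplasmic and membranous staining are both expected with this antibody, and their balance can vary among tumours. The four also have cytoplasmic granules, which fits the same protein distributed somewhat differently. Whether the 40% describes all staining or just the granules, it comfortably meets a rule that accepts any tumour expression.

Holding those cases as indeterminate would add an unstated requirement for strong cytoplasmic staining and narrow the set, possibly against tumours with more surface DLL3. Second specimens would cost time and perhaps another invasive procedure, and even a negative second core could reflect heterogeneity without undoing the expression seen in the first. I would include all eleven as DLL3-positive on the existing specimens.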